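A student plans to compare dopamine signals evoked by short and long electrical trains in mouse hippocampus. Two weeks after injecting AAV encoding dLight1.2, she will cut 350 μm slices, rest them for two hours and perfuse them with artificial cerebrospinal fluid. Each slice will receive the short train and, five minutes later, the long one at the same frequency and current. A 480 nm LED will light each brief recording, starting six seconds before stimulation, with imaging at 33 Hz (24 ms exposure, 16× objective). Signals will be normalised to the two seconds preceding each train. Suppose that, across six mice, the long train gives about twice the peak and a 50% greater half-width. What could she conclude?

With frequency and current fixed, the long train simply delivers more pulses, and each slice serves as its own control. More pulses let dopamine accumulate and keep release going for longer, which should raise and broaden the signal.

Because the long train always comes second, could bleaching explain the difference? The sensor is lit only for brief recordings, so little should be lost, and normalising each response to its own baseline largely cancels that loss. Any remaining bleaching would tend to make the second response slightly smaller or shorter. It could not plausibly double the peak and widen the response by half. The sensor also switches off within a fraction of a second, so no signal from the first train will persist for five minutes.

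She can conclude that, under these conditions, the long train evokes a larger and longer-lasting dopamine signal in hippocampal slices, with about twice the peak fluorescence change and a 50% greater half-width, consistent with continued release during the extra pulses.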